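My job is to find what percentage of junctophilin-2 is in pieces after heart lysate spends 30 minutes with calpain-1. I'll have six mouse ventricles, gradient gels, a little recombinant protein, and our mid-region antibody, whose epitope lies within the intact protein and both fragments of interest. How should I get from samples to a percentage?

A percentage means adding up different species, and I'd be seeing them all through one probe. Signals can be added like that only if each species gives the same amount per molecule. Otherwise, whichever responds best takes too large a share.

My species are three lengths of junctophilin-2. Sharing an epitope ought to make them equivalent, yet a mid-region antibody can show the large forms strongly and the short ones faintly, even after denaturation. Nobody knows why. If ours does this, I'd report too little cleavage. There's no established factor to borrow, so I need to compare the blot with a measurement that uses no antibody.

I'll digest the recombinant protein with tenfold steps of calpain from 0.01 to 10 U/ml, and run dilutions for both Coomassie and blotting, staying in the linear ranges. Once mass spectrometry has identified the bands, stain intensity divided by sequence-calculated mass will give approximate molar amounts. Blot intensity divided by that amount is each form's response factor.

I'll check that the factors hold for digest spiked into denatured lysate, and that they reproduce the stained composition of a separate digest. Then I'll divide each experimental band by its own factor before working out percentages of the three forms.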